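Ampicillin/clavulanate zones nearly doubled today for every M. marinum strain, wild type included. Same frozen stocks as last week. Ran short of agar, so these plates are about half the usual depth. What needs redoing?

Redo all of today's disc tests, wild type included, on plates of the usual depth. Thin agar is almost certainly the main cause, because the drug spreads through less volume and stays inhibitory farther from the disc. There's no reliable correction factor, so don't rescale the zones or pool them with last week's. Your frozen stocks don't need remaking.

Pour to 4 mm on a level surface, which takes about 25 mL per 90 mm plate or 60 mL per 150 mm plate. Keep the medium, inoculum density and reading day the same as last week, and incubate at your usual 30°C or so. If agar is still short, pour fewer plates at full depth, or run broth microdilution MICs with wild type alongside.

Doubling is a large shift for depth alone, so check whether today's lawns were sparse, since a light inoculum or dried plates would enlarge the zones further. Also confirm the disc strength, or the drug dilutions if you load your own. Including one thin wild type plate in the repeat, with the same suspension and discs, will show how much depth explains. If zones stay large at full depth, try a fresh culture and last week's disc lot.

Set aside any other plates from that pour, and repeat any other diffusion assays run on them.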